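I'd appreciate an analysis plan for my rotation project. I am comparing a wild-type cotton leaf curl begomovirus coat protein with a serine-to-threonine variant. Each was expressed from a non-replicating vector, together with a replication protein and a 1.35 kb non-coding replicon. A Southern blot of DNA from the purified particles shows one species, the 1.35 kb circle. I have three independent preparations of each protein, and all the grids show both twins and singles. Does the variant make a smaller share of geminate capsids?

A straightforward count of twins and singles will answer this.

The one thing I looked for in your message was the size of the packaged DNA. Full-length DNA, about twice the size of yours, can produce pairs of unfused shells even from a protein that cannot form the geminate interface. Those pairs band normally, and they must be excluded by requiring a straight junction across the particle's full width. Your particles contain only a half-length circle, with which an interface failure should show up as singles. You can therefore treat your twins as geminates without adding a separate junction classification.

1. Match each variant preparation to the wild-type preparation made alongside it. Check that you pooled equivalent gradient fractions, since selective pooling could change the proportions.

2. Photograph fields from several grid squares at one magnification. Choose areas with even stain and well-separated particles, without regard to which forms they contain.

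3. Have a labmate rename the files so that you do not know which protein you are scoring.

4. Count a few hundred particles per preparation as twins or singles. Note broken or overlapping objects separately, applying the same rule throughout.

5. Calculate twins/(twins + singles) for each preparation. With 400 particles, counting error alone gives a 95% margin of up to about five percentage points.

6. Plot all six values and report the mean difference between variant and wild type with its confidence interval. Your replicates are the three preparations, so do not pool all the particles into one test.

Do not be alarmed if somewhat fewer than half of the wild-type particles are twins, because singles are common with DNA of this size. Your own control is the benchmark.

A consistently lower fraction means that the variant yields geminates less efficiently. A similar fraction, with a reasonably narrow interval, means that the substitution is tolerated with this replicon.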